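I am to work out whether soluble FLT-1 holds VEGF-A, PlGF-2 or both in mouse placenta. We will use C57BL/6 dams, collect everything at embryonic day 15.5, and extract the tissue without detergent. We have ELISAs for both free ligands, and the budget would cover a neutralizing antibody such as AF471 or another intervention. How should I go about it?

Placental ligand levels shift through gestation, but a single collection day takes care of that.

The harder matter is that I want to see two hidden pools by disturbing the thing that hides them. I will only see the portion that the disturbance actually shakes loose. Stopping new binding and undoing existing binding are different achievements, and success at the second may vary from partner to partner.

If I pick AF471, PlGF-2 is the pool I risk missing. On plate-bound FLT-1, it stays attached while mouse VEGF-A comes away. That evidence is narrow and has no known mechanism, but if placenta behaves likewise, I could report a VEGF-A-only decoy that is actually carrying both.

Neither overlapping sites nor the word "neutralizing" tells me that both ligands will be released, so any candidate must prove itself on preformed complexes. I'll coat and block a receptor plate, then load each ligand at 2 ng/ml for two hours at room temperature. Next come six hours with ligand alone, ligand plus isotype, or ligand plus antibody titrated around the expected placental exposure. After washing, I'll read retained ligand with a biotinylated antibody and streptavidin-HRP. I'll also check that the candidate leaves the ELISA standard curves unchanged and that excess receptor suppresses their signal. For any ligand that resists displacement, and to attribute either pool specifically to soluble FLT-1, I'll use knockdown against that isoform's unique region.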